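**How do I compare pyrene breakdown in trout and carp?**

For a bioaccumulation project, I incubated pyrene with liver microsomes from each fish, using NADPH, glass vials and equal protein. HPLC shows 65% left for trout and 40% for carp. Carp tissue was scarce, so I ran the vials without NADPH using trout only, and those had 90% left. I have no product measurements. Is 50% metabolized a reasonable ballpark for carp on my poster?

**Best answer:** No. Write "40% recovered, fraction metabolized undetermined." With greasy compounds, different microsome preparations can lose amounts tens of percentage points apart without metabolizing anything, even at equal protein in glass. Your whole 50% could come from using the trout baseline, so it fails even as a ballpark. I can't say whether these fish differ that way, but you can check. Run replicate carp vials with and without NADPH, subtract the pyrene left with it from that left without it, divide by starting pyrene, and multiply by 100.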